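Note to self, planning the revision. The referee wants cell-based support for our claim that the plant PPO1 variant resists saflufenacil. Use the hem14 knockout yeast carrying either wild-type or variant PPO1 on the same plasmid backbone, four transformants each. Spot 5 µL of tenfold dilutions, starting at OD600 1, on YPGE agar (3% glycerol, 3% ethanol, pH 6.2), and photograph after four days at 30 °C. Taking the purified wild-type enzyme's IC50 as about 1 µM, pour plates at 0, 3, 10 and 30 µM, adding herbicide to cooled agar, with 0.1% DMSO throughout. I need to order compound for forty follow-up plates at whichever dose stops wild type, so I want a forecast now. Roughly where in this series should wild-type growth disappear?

A spot on YPGE tells you whether cells make enough haem to respire over four days. It disappears only when PPO activity inside the cell falls below that requirement, which can be far beyond half inhibition. With simple inhibition and your 1 µM IC50, 30 µM would leave about 3% activity even if the enzyme saw the full plate concentration. Plasmid expression may supply considerable spare capacity, accumulating substrate can compete with the inhibitor, and even slowed cells can fill a spot by day four.

Would the enzyme see that concentration? Saflufenacil is a weak acid with a pKa of roughly 4.4, so at pH 6.2 only about 2% is in the readily permeant neutral form. A more alkaline cytosol could trap some, but slow entry must compete with yeast's effective drug pumps, including Pdr5 and Snq2, and you mention no efflux deletions. Internal exposure could therefore be well below the nominal dose, and your series has little margin for that.

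Could toxicity stop growth before haem runs out? Plants die largely through light-driven porphyrin damage, but an ordinarily dark incubator offers little of that help. Fermentation cannot bypass the selection on glycerol and ethanol, addition to cooled agar limits heat damage to the compound, and 0.1% DMSO should be harmless. None of these changes the balance.

My forecast is that wild-type growth will not disappear anywhere in this series, with at most some weakening at 30 µM. I am about 80% confident, since uptake and spare enzyme capacity are inferred. Hold the order for forty plates until you have run a small range-finding set extended to 100, 300 and 1,000 µM as solubility allows, with matched solvent. Include an empty-vector spot to confirm that growth really depends on PPO1.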